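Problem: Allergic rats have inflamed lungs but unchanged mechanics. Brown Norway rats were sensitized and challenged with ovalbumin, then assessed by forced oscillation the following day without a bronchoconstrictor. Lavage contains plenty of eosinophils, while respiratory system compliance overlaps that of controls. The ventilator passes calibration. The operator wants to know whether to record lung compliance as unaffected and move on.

Possible cause: Small oscillations may be missing a real deficit. In mice exposed to dust mite, compliance can look almost normal this way while being about a third lower on a full-range curve from airless lungs. Simply inflating an aerated lung to high pressure reveals little more. Whether rats given ovalbumin behave alike is uncertain, so check with a pilot using both measurements in each animal.

Remedy:

1. Record oscillometry first, since what follows is terminal.
2. With the animal deeply anesthetized, ventilate with pure oxygen, then seal the airway until the gas is absorbed. Mice need about five minutes for each stage.
3. Slowly fill the lungs to 40 cmH₂O, then empty them to −10. Confirm that these mouse pressures and times suit your rats and instrument.
4. Fit ΔV/ΔP to the straight part of deflation, near 3–7 cmH₂O, keeping one window for all animals.
5. Rule out leaks and leftover gas before comparing groups.

Meanwhile, record that oscillometry detected no difference and that a substantial full-range deficit remains possible.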